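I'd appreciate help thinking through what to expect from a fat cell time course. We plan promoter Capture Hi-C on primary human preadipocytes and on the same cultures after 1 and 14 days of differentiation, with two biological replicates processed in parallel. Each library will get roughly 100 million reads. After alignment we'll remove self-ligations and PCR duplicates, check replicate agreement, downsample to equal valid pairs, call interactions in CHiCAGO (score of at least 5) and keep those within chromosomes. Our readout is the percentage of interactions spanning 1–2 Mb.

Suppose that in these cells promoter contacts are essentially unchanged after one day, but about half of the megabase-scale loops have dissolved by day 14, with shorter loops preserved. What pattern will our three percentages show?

CHiCAGO calls an interaction when its read count stands sufficiently above the background expected at that distance. A loop that dissolves falls towards background and drops off the list, while preserved shorter loops should still be called at about the same rate.

The main thing I'd weigh is sensitivity, because contacts at 1–2 Mb have few reads and their detection depends strongly on depth. A shallower or more duplicated library could mimic a loss of long loops. However, you are processing in parallel, removing duplicates and downsampling to equal valid pairs, so the time points should have comparable power. Missing weak loops will affect the absolute percentages, but is unlikely to hide a halving or create one at day 1.

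The denominator also shrinks a little when long loops disappear. As an illustration, if 10,000 of 100,000 initial calls span 1–2 Mb, losing half leaves 5,000 of 95,000, which is a fall from 10% to about 5.3%. Your actual baseline may differ, and calls near the score threshold will add some scatter between replicates.

You should see similar percentages in preadipocytes and at day 1, followed by a clear drop in both replicates at day 14, to roughly half the starting value.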